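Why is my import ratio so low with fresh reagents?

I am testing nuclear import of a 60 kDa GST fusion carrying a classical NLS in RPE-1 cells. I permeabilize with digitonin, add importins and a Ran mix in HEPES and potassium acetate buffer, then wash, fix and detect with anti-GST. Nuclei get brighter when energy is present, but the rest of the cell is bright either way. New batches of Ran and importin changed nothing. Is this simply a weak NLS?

Most people keep detergent out of the transport buffer to spare the envelope, but that leaves cargo free to stick to what remains of the cytoplasm. Your energy-independent haze fits this explanation, and it would drag down the ratio even for a strong NLS. Put 0.01% Triton X-100 in the reaction itself. At that level, nuclei can still import cargo and keep antibodies out.

1. Make a 1% Triton intermediate stock so that you can dilute it accurately, 1:100. Permeabilize with digitonin and wash as before.
2. Mix 1 µM each of cargo, importin β1 and NTF2 with 2 µM Ran, your importin α, an energy-regenerating system and the Triton.
3. Prepare two comparison mixes, replacing Triton with nothing or with 1% BSA. That means 10 mg/mL. Swapping in 0.1% BSA may feel safe, but you cannot assume it blocks enough.
4. Incubate for 60 minutes at room temperature, wash, fix and stain. Measure at least 30 cells per condition without changing microscope settings.
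5. Take duplicate coverslips through the whole incubation and stain for PARP, leaving detergent out of the staining procedure. Their nuclei should be dark. A coverslip treated with 0.25% Triton should light up, proving that the antibody works.
6. Check exclusion of a dextran near 60 kDa, since the antibody only reports on holes that admit roughly 150 kDa.
7. Verify that dropping either importins or energy prevents accumulation, and that loaded nuclei hold their cargo when no export factors are supplied.
8. Keep the condition that passes with the least haze. If Triton causes leaks, use less or take the BSA option.

Triton may beat 1% BSA by a little, but the evidence is narrow and qualitative, which is why step 3 matters. Repeat the checks if you go warmer, incubate longer or label the cargo directly. Judge your NLS once the background is down.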